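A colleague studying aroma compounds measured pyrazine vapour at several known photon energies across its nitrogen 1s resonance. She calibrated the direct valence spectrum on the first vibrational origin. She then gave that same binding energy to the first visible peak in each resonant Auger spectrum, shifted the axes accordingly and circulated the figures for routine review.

Resonant spectra arise through a core-excited state in which the nuclei move before the electron leaves. This reshuffles vibrational intensity, so her first visible peak may be an excited level, which would make her binding energies too low. She should overlay all isolated one-hole bands on their direct counterparts, at matched resolution and every photon energy, and adopt the band whose outline survives best. Stability matters more than sharpness here. Each axis should then be shifted so that this band's prominent peak has the binding energy it has in the direct spectrum.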